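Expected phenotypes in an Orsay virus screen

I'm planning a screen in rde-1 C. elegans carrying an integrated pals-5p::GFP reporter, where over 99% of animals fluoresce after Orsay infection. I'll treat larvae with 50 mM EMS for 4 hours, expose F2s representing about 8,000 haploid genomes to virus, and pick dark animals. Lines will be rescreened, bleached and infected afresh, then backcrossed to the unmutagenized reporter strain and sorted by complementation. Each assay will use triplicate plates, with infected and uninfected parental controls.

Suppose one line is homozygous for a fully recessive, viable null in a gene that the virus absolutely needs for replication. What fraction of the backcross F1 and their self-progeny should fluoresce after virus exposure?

Let's follow the signal. Virus is eaten, enters intestinal cells and replicates, which triggers pals-5 transcription and then GFP. We lose very few animals along that route, since over 99% of parents light up. Our null blocks replication, so homozygotes stay dark even when neighbours shed virus onto the plate.

Could we instead lose the signal at the reporter? EMS damage or silencing can produce dark lines, but this line already has a sufficient cause, so it would need an additional defect. That is unlikely, and the backcross parent supplies a working reporter anyway. Both parents carry the integrated transgene, so segregation leaves no offspring without it.

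Now we follow the allele. Each F1 hermaphrodite gets one functional copy, enough to restore replication. Selfing gives one quarter wild type, one half heterozygotes and one quarter nulls, which are viable and so stay in our count. Maternal product could rescue them only by persisting at useful levels in the larval intestine, which is unlikely. We should score true cross-progeny hermaphrodites, since selfed offspring of a mutant mother would be dark, as would her sons if the gene is X-linked.

We therefore expect essentially all F1 to fluoresce, and about 75% of their self-progeny, with 25% dark.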